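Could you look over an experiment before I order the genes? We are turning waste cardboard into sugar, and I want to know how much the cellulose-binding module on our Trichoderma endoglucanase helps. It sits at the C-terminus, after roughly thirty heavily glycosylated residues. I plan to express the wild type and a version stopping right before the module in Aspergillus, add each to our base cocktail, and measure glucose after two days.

Order a third gene encoding only the catalytic core. Keep a few residues past its final helix, because trimming too closely can reduce stability. Your planned deletion retains the glycosylated linker, which could leave it weaker on cardboard than the core alone and so flatter the module.

Run molar dose series and read off the doses reaching one glucose yield. Report core over wild type for the module and linker together, and core-with-linker over core for the leftover tail. Experience elsewhere is inconsistent, so see whether that second ratio really exceeds one.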